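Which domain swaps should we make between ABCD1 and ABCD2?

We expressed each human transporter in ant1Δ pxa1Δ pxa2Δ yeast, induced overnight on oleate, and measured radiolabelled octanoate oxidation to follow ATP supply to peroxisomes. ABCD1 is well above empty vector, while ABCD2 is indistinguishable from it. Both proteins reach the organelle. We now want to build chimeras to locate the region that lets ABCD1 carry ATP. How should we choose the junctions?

Octanoate oxidation reflects both the transporter and the fatty acids the cells grew on. Oleate becomes oleoyl-CoA, a good ABCD2 substrate that apparently competes with ATP. ABCD1 prefers longer chains and stays detectable. Your chimeras could therefore map chain-length preference while appearing to map ATP transport. Before choosing junctions, retest both parents after growth on ethanol.

1. Express them from a promoter that works without oleate, such as CTA1. Preculture these strains and empty vector for at least 24 hours in selective 0.5% glucose medium.
2. Grow overnight at 28°C in 2% ethanol, 6.7 g/L yeast nitrogen base, 1 g/L yeast extract, 25 mM potassium phosphate at pH 6, and required supplements. Leave out oleate and its ester Tween 80. This is the decisive change, and the cells keep enough β-oxidation capacity for the assay.
3. Wash and resuspend at an OD600 of 1 in 9 g/L NaCl without glucose.
4. Dilute tenfold into saline with 50 mM MES at pH 6 and 10 µM [1-¹⁴C]octanoate. Incubate in sealed vials for an hour at 28°C.
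5. Stop with perchloric acid and trap CO₂ in NaOH overnight.
6. Calculate (labelled CO₂ + acid-soluble products) / (time × cell number), and compare with ethanol-grown empty vector.

Expect ABCD2 to rise above background too, which would remove the premise for your swaps. If a difference worth mapping remains, grow every chimera on ethanol, since a swap may alter substrate preference.

Competition has not been shown with purified protein, and carbon source also affects expression and metabolism. Check whether adding oleate to a parallel ABCD2 culture shrinks its gain over vector. The evidence for ABCD2 rests on oxidation, which also needs CoA, so confirm it with a peroxisomal ATeam ATP sensor, using nonbinding and cytosolic sensors as controls.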